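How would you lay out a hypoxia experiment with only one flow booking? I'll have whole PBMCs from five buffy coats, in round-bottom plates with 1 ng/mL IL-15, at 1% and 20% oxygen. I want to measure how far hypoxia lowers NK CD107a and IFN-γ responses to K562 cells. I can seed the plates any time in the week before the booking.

Best answer: You get one snapshot of a process that runs for days, so its timing matters. A longer treatment needn't give a bigger effect, because turnover and compensation can wipe out a difference in the meantime. Brain imagers meet this after injecting a little manganese tracer into mouse cortex. Some regions brighten within hours and fade by the next day, probably because clearance overtakes supply.

For you, the thing that fades is the gap between the arms. NK cells at 20% oxygen proliferate, and their cytokine output falls with each division, while hypoxic cells barely divide. This is probably why a full week would make hypoxia look helpful for IFN-γ. Degranulation also evens out, for less clear reasons.

Seed three days before your booking. In whole PBMCs, both responses are suppressed on day 3, whereas on day 7 CD107a is about equal and the IFN-γ difference is reversed. Day 3 is the better of those times, though not a proven optimum. Don't enrich the NK cells first, as that largely removes the difference against K562.

Challenge for five hours at each plate's own oxygen level. For each donor, subtract unstimulated percentages, divide the hypoxic response by the control response, and report both arms too. Save week-long cultures for measuring target death, since killing stays impaired.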